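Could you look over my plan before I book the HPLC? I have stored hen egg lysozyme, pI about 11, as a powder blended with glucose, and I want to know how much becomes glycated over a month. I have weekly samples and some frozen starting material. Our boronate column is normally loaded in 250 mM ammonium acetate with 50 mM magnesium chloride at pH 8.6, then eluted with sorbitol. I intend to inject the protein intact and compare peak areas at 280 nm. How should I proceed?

Your normal buffer is a sensible choice. I would question it if you had an acidic protein, because that much salt can make unglycated molecules stick and inflate the result. The suspected reason, which is unproven, is that salt screens a useful repulsion between the negative protein and the negative ligand. In that situation, you would begin with 100 mM ammonium acetate and omit the magnesium.

With a pI of about 11, however, lysozyme is positively charged at pH 8.6. It has no such repulsion to lose, and salt helps to weaken its ionic attraction to the column. Go ahead as follows.

1. Dissolve each powder and isolate the protein by size exclusion, since leftover glucose competes for the ligand. Treat the starting material identically.
2. Equilibrate in your usual loading buffer and record a blank run through the whole program.
3. Inject the starting material first to establish the background, followed by the weekly samples in replicate. Each time, wash until the unbound peak has returned to baseline.
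4. Elute with 400 mM sorbitol (72.9 g/L) in loading buffer. Try a stronger solution on the oldest sample to make sure that no more protein comes off.
5. Clean with 100 mM acetic acid, if your column's instructions permit, and re-equilibrate between injections.
6. Subtract the blank, then divide the bound area by the sum of the bound and unbound areas. Plot this apparent glycated fraction against storage time, including the starting value.
7. Collect both peaks from one late sample for intact mass spectrometry. Species carrying an extra 162 Da per glucose should be concentrated in the bound peak, with little unglycated protein beside them.

Those are the ordinary checks for any new protein on this column. Nothing you describe calls for reducing the salt.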